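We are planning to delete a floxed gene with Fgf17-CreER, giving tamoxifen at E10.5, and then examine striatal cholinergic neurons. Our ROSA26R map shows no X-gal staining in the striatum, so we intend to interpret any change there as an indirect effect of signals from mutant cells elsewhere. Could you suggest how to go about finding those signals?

Verify that those neurons lie outside the lineage before pursuing signals, because unstained cells could still be mutant descendants. Start with Cre efficiency and timing, comparing successive pulse days, since ROSA26R labels most adult forebrain neurons when suitably driven.

Next, compare ROSA26R with Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which excludes progenitors, at one age under your deletion regimen. Co-stain for choline acetyltransferase. Double-positive cells would make a direct effect possible. ROSA26R seemingly misses some Fgf17-CreER and Fgf8-CreER neurons, even at E18.5, for reasons unknown. That evidence is qualitative and labs differ, so your own comparison should decide.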